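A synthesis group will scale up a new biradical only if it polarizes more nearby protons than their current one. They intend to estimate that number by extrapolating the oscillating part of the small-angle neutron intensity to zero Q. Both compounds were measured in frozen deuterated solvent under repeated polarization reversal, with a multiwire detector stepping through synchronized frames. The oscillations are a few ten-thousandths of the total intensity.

**What threatens the proton count?**

The detector's own frame-locked oscillation, roughly 7 × 10⁻⁴ per pixel and shifting in phase between rows, can spread from leaked beam along the wires. It survives cycle-mean subtraction and distorts the low-Q intercept.

**Would beam-spot normalization help?**

No. The spot's apparent transmission change can be mostly that same oscillation, which division spreads everywhere.

**What should they extrapolate?**

They should record solvent with identical cycling, frames, geometry and beamstop, and comparable statistics. They then extrapolate [I − ⟨I⟩](sample) − [I − ⟨I⟩](solvent), on one scale, where ⟨I⟩ is each run's cycle mean.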